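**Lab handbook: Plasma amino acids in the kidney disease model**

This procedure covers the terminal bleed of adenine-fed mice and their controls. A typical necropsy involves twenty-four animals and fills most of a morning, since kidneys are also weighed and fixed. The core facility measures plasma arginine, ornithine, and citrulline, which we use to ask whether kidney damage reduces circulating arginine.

1. **Place a centrifuge at the necropsy bench and assign someone to it.** Blood must not wait for the dissections.
2. **Draw into EDTA and spin every tube at once.** This step matters most. Saving tubes on ice for two hours can leave arginine under 20 µM and ornithine over 150 µM, probably through arginase activity. Cold, EDTA, and a clean draw do not guarantee preservation.
3. **Quick-freeze the plasma and keep it at −80°C.** Log the time from draw to freezing so that odd values can be traced.
4. **Request deproteinization promptly after thawing.** Plasma carries arginase too.
5. **Test any unavoidable delay beforehand.** Evidence for the loss is preliminary, and its speed is uncertain. Split blood from several mice per group between immediate separation and the longest hold. Accept only changes much smaller than the disease effect you seek.
6. **Review each mouse before averaging.** Very low arginine with high ornithine and a roughly unchanged sum suggests conversion. Collect fresh samples, because losses are too uneven for a correction factor.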